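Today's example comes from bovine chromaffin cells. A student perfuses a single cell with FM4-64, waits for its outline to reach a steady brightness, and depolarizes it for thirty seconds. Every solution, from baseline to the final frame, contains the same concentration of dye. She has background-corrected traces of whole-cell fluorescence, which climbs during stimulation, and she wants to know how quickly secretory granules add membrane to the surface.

Can she simply take the slope? Recall when FM4-64 misleads us. If you load vesicles and then stimulate in dye-free saline, a fusion registers only to the extent that dye escapes before the membrane is retrieved. This dye lets go slowly, and flow carries off only what has already dissolved, so exocytosis can look too slow. In that experiment, you keep a scavenger such as Advasep-7 flowing during the train. Labs differ on how much it matters, so you also check that the faster-dissociating FM2-10 destains no faster.

Now look at her solutions. The dye is there all along. Newly exposed membrane becomes stained, and it stays stained if the cell takes it back. Her signal never depends on dye leaving, and a scavenger would only compete for the dye she needs.

So she goes ahead as usual. She divides the increase by the resting fluorescence, plots that against time as an index of cumulative exocytosis, and takes the slope as her relative rate.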